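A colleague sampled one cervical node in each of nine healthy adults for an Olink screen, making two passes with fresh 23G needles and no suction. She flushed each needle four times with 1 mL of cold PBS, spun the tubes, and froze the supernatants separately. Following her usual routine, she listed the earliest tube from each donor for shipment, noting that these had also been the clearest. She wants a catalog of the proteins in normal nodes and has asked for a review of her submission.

Change the shipment to the first flush of each second pass, including those that were pink. A clear tube may simply mean that the needle collected very little. With microliters of material diluted around a hundredfold, weak recovery can cost more than a little blood does, and first passes tend to give sparser, less consistent profiles. Do not top up the samples with later flushes, which contain less protein.

The submission also needs a direct test of carryover. For at least some donors, load an identical needle with finger-prick blood, flush with 1 mL of PBS, spin at 400 g for five minutes, and freeze at −80°C. Note that these controls were collected later. Under a single detection rule, list the proteins present in each aspirate and undetected in its control. Expect the lists to overlap only partly between donors, and read them as evidence of enrichment without assuming secretion.

The size of the second pass's advantage is uncertain. Including a few of the original tubes would let her compare list length, overall abundance, and correlation between donors.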